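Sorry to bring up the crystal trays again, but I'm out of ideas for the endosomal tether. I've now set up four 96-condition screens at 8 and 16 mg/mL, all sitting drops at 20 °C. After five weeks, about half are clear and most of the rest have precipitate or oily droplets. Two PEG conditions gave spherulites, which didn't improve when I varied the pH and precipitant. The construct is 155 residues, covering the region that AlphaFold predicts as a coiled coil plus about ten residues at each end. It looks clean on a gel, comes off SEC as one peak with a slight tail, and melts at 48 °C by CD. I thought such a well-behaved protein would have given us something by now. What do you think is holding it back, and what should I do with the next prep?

I suspect the construct's floppy ends, which can block packing even in a well-behaved coiled coil. I'd change the boundaries before screening further.

1. Digest leftover protein with trypsin and chymotrypsin (1:100 to 1:1000), and identify stable fragments by intact mass.
2. Make four to six constructs around that core, removing the flanks, then a heptad from either end.
3. Cleave the tags and favour constructs with symmetrical SEC peaks and undiminished melting temperatures. Exclude tail fractions.
4. Screen at both 4 and 20 °C, since cooling reduces fraying, and microseed with crushed spherulites. You can try this with your current protein too.

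If those fail, try lysine methylation, changing exposed lysine and glutamate clusters to alanine, or an in-register GCN4 fusion if it is a parallel dimer.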